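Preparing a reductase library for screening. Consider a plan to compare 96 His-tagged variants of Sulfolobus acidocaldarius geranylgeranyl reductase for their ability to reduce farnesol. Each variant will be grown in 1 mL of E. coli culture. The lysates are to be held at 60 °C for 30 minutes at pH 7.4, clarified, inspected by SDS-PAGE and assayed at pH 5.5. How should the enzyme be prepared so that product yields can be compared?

Replace the heating step with unheated metal-affinity purification. Heat-enriched preparations of this reductase can largely precipitate at pH 5.5, however good the gel looks beforehand. This has been noted only in passing, and heating may not be the cause. The affinity-purified enzyme, however, is active and stays dissolved at that pH.

Bind each filtered lysate to a 20 µL cobalt resin tip over five pipetting rounds, and wash. Elute with 80 µL of 10 mM PBS, pH 7.4, containing 25 mM EDTA and 50 mM NaCl. Acidify these eluates and use them for the screen.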